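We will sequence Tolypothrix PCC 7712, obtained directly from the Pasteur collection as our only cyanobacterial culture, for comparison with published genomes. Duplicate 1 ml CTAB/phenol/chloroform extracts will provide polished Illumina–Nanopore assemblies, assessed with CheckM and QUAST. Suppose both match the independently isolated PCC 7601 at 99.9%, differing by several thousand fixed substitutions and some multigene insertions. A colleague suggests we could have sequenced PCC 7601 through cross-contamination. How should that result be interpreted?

For your colleague's explanation to work, PCC 7601 has to enter somewhere between the collection and the assembly. Your culture came directly from Pasteur and you grow no other cyanobacterium, so there is no evident source at the bench. CTAB extraction may lose some DNA or bring along that of accompanying bacteria, but cannot turn one strain into another. At the sequencing facility, carryover or index hopping would require PCC 7601 material to be present and would typically contribute around a percent of reads or less. To dictate the consensus, it would have to dominate both preparations. A substantial mixture would leave two alleles at the distinguishing sites and partial coverage of the insertions, whereas your differences are fixed. That is better evidence than CheckM or QUAST, which can miss mixtures of close relatives.

A complete swap before shipping would affect both extracts, but should give you essentially the published PCC 7601 genome. Laboratory propagation might add roughly tens to hundreds of mutations and some transposon movement. Several thousand substitutions plus multigene insertions are well beyond that expectation.

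Could sequencing errors make true PCC 7601 look that different? Residual Nanopore errors are largely removed by Illumina polishing, and neither they nor base errors in the reference would create blocks of new genes. Long reads spanning the insertion junctions will confirm those from data you already have. On a genome of roughly 9 to 10 Mb, a 0.1% difference amounts to around ten thousand sites, so the identity and substitution count are broadly consistent.

I would interpret the result as showing that PCC 7712 and PCC 7601 are distinct, very closely related strains of the same species. Independent isolation is quite compatible with that similarity, and cross-contamination does not explain the fixed differences. Report the identity with its aligned fraction, the substitutions, the insertions and the culture's provenance, and go ahead with the comparison.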